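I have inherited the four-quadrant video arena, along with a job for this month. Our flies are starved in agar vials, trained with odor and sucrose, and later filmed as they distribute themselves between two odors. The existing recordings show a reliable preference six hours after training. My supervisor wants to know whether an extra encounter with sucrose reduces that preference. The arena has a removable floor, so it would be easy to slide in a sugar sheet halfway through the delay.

I need to give the extra sucrose in housing-type agar vials, with no added odor. The sliding floor is tempting, but sugar that weakens memory in a vial can leave it intact in apparatus such as a T-maze. Nobody knows which feature of the vial matters, so an unchanged score after arena feeding would tell me little. I will also work away from the odor lines, because a novel odor accompanying the sugar protects the memory.

I will prepare 25 ml vials with 3 ml of 1% agar, lined with either dried-sucrose paper or plain paper. At three hours, parallel groups get five minutes inside, then return to sugar-free agar until filming at six hours.

My index is the count in rewarded-odor quadrants minus the count in the others, divided by the total. I want ten reciprocal pairs per condition, and the plain-paper flies must still remember. Groups given ordinary food, or sucrose three hours before training, will check for satiety.

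The evidence comes from one laboratory, so I will establish the drop with vials first. Only then will I try the sugar floor alongside them.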